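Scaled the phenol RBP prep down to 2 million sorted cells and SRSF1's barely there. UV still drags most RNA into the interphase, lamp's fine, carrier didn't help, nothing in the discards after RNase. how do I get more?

My best bet is that too little SRSF1 is crosslinked to see at this scale. One crosslink can pull a whole RNA into the interphase, so RNA recovery plateaus well before protein recovery does. UV typically captures only a few percent or less of an RBP, and 1% of your sample is just 20,000 cells' worth.

Try mild formaldehyde, which can recover much more protein. Fix with 0.1% in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. Heat the resuspended interphase at 95°C for 20 minutes and cool before RNase. It can also capture indirect partners, so keep UV if direct contact is your question.

Compare it with 200, 400 and 800 mJ/cm² UV on 2 million unsorted cells each, irradiating in a thin layer of cold, protein-free PBS. Blot each entire prep beside uncrosslinked and no-RNase controls and 0.2%, 1% and 5% input. Purity may vary with cell type, so choose by RNase-dependent SRSF1 signal without histone H3 or actin. If even 1% input is faint, improve detection with a better antibody or more sensitive substrate.

The next suspect is material stuck to the tube or in an undissolved pellet, which your discards wouldn't reveal. Heat sample buffer in the emptied tubes and run that too. If SRSF1 appears, use low-bind tubes, avoid overdrying, and replace the final precipitation with SP3.

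A smear above the band would instead suggest incomplete digestion, so sonicate and extend the RNase A/T1 step.

If recovery stays low, freeze crosslinked pellets and pool sorts to about 10 million cells. If the cells tolerate culture, overnight 100 µM 4-thiouridine with 365 nm irradiation is also worth testing, as it improves crosslinking for many RBPs.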